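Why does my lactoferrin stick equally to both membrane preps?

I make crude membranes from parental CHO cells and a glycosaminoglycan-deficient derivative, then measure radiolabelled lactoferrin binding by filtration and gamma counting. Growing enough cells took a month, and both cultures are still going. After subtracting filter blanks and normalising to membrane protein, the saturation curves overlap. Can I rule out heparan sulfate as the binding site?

Not yet, because a membrane prep pools every cell in the flask. A deficient line can include heparan sulfate (HS) producers even at low passage, and a month of expansion can be enough for them to become the majority. If four fifths of the cells bind like the parent, only a fifth of the real gap between your curves survives. Counting more filters cannot reveal that.

Go back to intact cells. Detach both lines, allow an hour in medium after trypsin, and label with the anti-HS antibody 10E4. On a cytometer, exclude dead cells with a dye and set the positive gate using secondary antibody alone. Neither the frequency nor the cause of such mixing is well established, so you have to look.

Should the mutant contain positives, dilute it to 0.5–1 cell per well and screen roughly twenty colonies, each confirmed as single under the microscope. Bank a negative clone and a positive sibling, and make new membranes, staining an aliquot at every harvest. Overlapping curves argue for HS independence only when the source cultures were uniformly negative and clearly positive, respectively.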